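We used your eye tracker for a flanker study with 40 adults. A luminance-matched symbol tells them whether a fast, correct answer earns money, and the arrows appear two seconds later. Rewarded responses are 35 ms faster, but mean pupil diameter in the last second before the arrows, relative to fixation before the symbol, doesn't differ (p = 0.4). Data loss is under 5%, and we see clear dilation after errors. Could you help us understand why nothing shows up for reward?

The likeliest explanation is that your average misses a late rise. People seem to prepare just in time and the pupil lags, so reward can speed dilation before diameter differs much. Your low data loss and clear error response suggest the recording is fine.

Fit a line to each person's condition averages from about 700 ms before the arrows to 300 ms after, and compare slopes. Cognitive responses to the arrows take roughly 400 ms, but stop at 200 ms if they could trigger a light reflex. This window is only a starting point, so fix its start beforehand where the pooled trace begins its final rise, and check that modest shifts preserve the effect's direction. Steeper rewarded slopes suggest more preparation, especially if they accompany faster responses.

Also plot the rewarded minus unrewarded difference from symbol onset through to feedback, and test it with a cluster permutation test. A gap that opens around the arrows points to preparation, although later differences also reflect responding.

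If neither differs, check whether the baseline varies with the previous trial's reward or error. If so, include both baseline and previous outcome in a trial-level mixed model. Then compare early and late blocks, since responses to small rewards can fade. People may also stay aroused throughout a task with mixed incentives, which baseline subtraction would hide.

If you need another run, keep the fixed two-second delay and allow about 3 seconds after feedback, with at least 50 trials per condition and a larger reward contrast. Adding blocks with no money at stake lets you test for sustained arousal using uncorrected diameter. If the confidence intervals for slope and size are tight around zero, reward may be speeding responses with little anticipatory pupil change.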